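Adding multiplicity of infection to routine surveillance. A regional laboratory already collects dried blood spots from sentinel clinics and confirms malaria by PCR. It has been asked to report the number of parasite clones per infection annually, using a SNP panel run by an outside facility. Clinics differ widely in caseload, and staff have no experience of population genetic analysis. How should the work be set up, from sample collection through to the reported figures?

Use a fixed annual sample, one panel and one scripted analysis, so that changes reflect parasites rather than methods.

1. Aim for 100 positives per clinic in the same season each year, spread across that season. Take all positives at small clinics and a random sample at large ones.
2. Record date, age, travel, recent treatment and clinic caseload. Store fully dried spots with desiccant, ideally at minus 20°C.
3. Agree a density cutoff with the facility through a pilot of about 50 samples, and record how many fall below it.
4. Choose about 100 SNPs that vary locally, and request allele counts as well as calls. Include blanks, single strains, known mixtures and 5 to 10% blind duplicates.
5. Exclude samples, then SNPs, with over 20% missing calls.
6. Have an experienced partner script THE REAL McCOIL and train two staff, checking that repeat runs agree. At low or moderate transmission, set the categorical method's ceiling (maxCOI) to the highest clone number supported by independent local genotyping, or compare several ceilings, since a generous one can inflate single-clone estimates. Keep the starting value (M0) within it, and flag high estimates with few mixed calls. If support is unavailable, report just the proportion with mixed calls above a threshold set from single-strain controls.
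7. Report the percentage of polyclonal infections and mean clone number, with confidence intervals, sample sizes and failure rates. Weight regional figures by positive caseload, and pool clinics with fewer than about 30 results.

Interpret trends alongside incidence, and archive about 30 extracts to rerun whenever the panel or provider changes.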